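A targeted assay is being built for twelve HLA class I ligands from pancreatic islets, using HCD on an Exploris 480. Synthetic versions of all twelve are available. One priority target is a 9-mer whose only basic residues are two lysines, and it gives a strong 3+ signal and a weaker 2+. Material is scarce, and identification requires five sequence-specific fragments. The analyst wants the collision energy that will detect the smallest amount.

The natural first try is NCE 30, trimmed to perhaps 23 for the higher charge. Following the protons shows why that can remain far too high.

Backbone cleavage is helped by a proton that can move along the chain. Arg, Lys and His side chains hold protons, and freeing them costs energy. Let B count those residues, excluding the N-terminal amine, and let z be the charge. When z is at most B, 26 to 30 is a sensible start. When z exceeds B, a proton is probably mobile already.

Here B is 2, so the 3+ ion may peak in the mid-teens, around half the default and ten units below the 2+. That spacing has limited support and must be measured.

Next, five fragments are detectable only when the fifth strongest clears the noise. The quantity to maximize is therefore F(E), the absolute intensity of the fifth-ranked fragment at energy E. This does not push the answer into the twenties. A mobile proton can break different bonds in different molecules, producing several abundant fragments at low energy. Further energy can destroy them, so depleting the precursor is not the goal.

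The procedure follows:

1. Fragments must have a known parent, so infuse standards in mixtures with no shared isolation windows.
2. The peak may be below 20, so sweep each charge state from 4 to 42 in steps of 2. Take five scans per setting, randomized against drift.
3. Fragments must be specific, so drop precursor-derived ions and those shorter than three residues.
4. Average the scans, rank afresh at each energy, and select the maximum of F.
5. Verify a fall on both sides. The benefit is clear if F(optimum)/F(30) is at least 1.5 and a one-sided Welch's test gives p below 0.05.
6. Infusion can favor different charges, so confirm the dominant one by LC-MS and collect reference spectra at its chosen energy.

Start with precursors where z exceeds B, although others can benefit too. The settings need remeasuring on other instruments and do not transfer to wide-window DIA.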